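When does "we removed it and little changed" mean that it wasn't needed? Deplete a mouse's neutrophils with antibodies, and an oxidation-sensitive implant dissolves almost on schedule. Yet disable oxidant production in these and related immune cells, and it persists. Possibly the few neutrophils that dodge depletion do the job.

Or trace cortical neurons that project to lower brain regions, and call all the others forebrain-projecting. A small injection misses the oldest neurons, so you misassign them and can get the birth order backwards. Both arguments assume that a procedure reached everyone.

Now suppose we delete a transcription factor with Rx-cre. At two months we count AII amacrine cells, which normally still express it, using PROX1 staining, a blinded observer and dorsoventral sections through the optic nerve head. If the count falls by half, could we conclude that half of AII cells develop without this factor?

Only if the survivors really lack it. Progenitors that dodge Cre are our residual neutrophils, and, like the untraced neurons, they needn't be a random sample. Their offspring could make an essential gene look half dispensable. We needn't invoke compensation here, because simply being counted is enough: total loss in half the cells looks like half loss in all.

You couldn't guess where they lie. Rx-cre can delete completely on the nasal side and patchily elsewhere, and our sections miss that side. The evidence is slender, so map the protein in your own oriented wholemounts. Mark eyes before removal, record left or right and, if the map agrees, cut nasotemporally. Report nasal retina by itself, against matching control fields. Then stain the remaining AII cells for the factor. Those that have it escaped, and only those without it show that the type can persist in its absence.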